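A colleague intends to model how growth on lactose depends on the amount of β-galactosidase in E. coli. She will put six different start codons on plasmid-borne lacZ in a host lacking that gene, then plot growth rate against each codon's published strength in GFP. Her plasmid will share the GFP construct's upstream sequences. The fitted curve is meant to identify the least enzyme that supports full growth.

The threshold will only be as good as the horizontal axis, and GFP values could put her strains in the wrong order. On plasmids in DH5α, CAA produces no detectable GFP yet outperforms GTG in lacZ, despite identical upstream sequences. She could end up crediting growth to a strain plotted as having no enzyme.

She should assay β-galactosidase in three sequence-confirmed clones of every variant, alongside ATG, in her own host at a common growth phase. The plan should proceed with those measured activities as the axis for the fit.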